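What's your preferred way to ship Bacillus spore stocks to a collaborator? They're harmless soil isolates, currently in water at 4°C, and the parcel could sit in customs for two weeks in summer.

I'd send them dry on filter paper at ambient temperature, since dry spores easily tolerate weeks of summer heat. Spot 10 to 20 µl of washed stock onto sterile discs, dry thoroughly, and seal each strain in its own screw-cap tube, bagged with desiccant. Your collaborator just wets a disc with broth and streaks it on nutrient agar.

If they need the actual spore preparation, send it in water in leakproof tubes, with absorbent and secondary packaging, and have them check phase brightness on arrival. Skip the ice, which won't last.

Send duplicates and keep your originals. Paperwork is the bigger risk, so have the recipient check import permits first, and ask about transfer agreements and Nagoya rules. Declare them as non-pathogenic, soil-free bacterial cultures, giving species names where known.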